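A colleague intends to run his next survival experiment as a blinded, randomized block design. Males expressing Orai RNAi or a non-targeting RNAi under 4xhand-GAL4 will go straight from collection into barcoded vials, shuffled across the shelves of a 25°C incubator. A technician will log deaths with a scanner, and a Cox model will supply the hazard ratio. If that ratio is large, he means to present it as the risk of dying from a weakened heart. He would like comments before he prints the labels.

The blinding and blocking are sound, but his hazard ratio will overstate the heart's role. Orai knockdown with 4xhand-GAL4 leaves many flies with torn or blistered wings, and carrying those wings accounts for much of the early death in males. Since the damage comes with the genotype, shuffling vials cannot balance it, and the model will fold it into the knockdown effect.

He should cut the wings off every knockdown and control male on the day it ecloses, before the vials are coded. He can expect the lifespan gap to shrink by more than half, to around 12 days. That gap is real, although clipping cannot show that it comes from the heart. For that he needs tinC-GAL4, which impairs contraction more, leaves the wings alone and shortens life far less.

I recommend printing labels for four clipped groups, namely knockdown and control under each driver. He should run three independent curves with 20–30 males per group and up to ten per vial, score and transfer every three days, and base the cardiac claim on agreement between the two within-driver comparisons.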